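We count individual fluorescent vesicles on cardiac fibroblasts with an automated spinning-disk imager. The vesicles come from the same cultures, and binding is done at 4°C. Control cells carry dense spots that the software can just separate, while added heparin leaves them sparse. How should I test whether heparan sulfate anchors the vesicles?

The standard move is to add heparinase wells to the existing pipeline and look for fewer spots, but your counter has no capacity for more. Despite heparin inhibition, heparan sulfate may be shielding the surface. Fibroblast vesicle binding can climb about 2- to 2.5-fold when either partner loses it. Your spots would merge, and the count might barely move.

Build the assay around digested cells. Give them 1.2 milliunits/mL heparinase I plus 0.6 milliunits/mL heparinase III for an hour at 37°C. Use them to choose exposure and a vesicle dose at which spots remain distinct. Check with a dilution series that the readout tracks input from a tenth of control to fivefold above it, and record unsaturated integrated intensity per nucleus as a cross-check.

Next, run mock, heparinase and chondroitinase ABC wells with identical doses and thresholds. Confirm digestion by immunostaining and loss of a ligand known to require heparan sulfate. Across independent plates, t-test the log treated/mock ratios against zero.

A reproducible gain argues for shielding. Not every lab sees one, so let your own plates decide.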